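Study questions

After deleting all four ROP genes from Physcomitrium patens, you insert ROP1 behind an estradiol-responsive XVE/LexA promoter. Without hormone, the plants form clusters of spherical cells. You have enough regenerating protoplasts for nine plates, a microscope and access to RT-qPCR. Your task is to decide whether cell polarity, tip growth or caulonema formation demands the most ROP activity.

1. How should you allocate the plates, and why not use tenfold steps?

Give six to 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM, and the others to solvent, 5 nM and 1 µM. Recovery can be nearly complete by 1 nM, with successive states only twofold apart, so a tenfold jump could cross several at once. Support for this window comes from one construct, so shift to doublings around your own transitions if they differ.

2. Suppose 0.9 and 5 nM give equally incomplete recovery. Has the line reached its limit?

You cannot tell without examining 1 µM, which some lines require for full induction. If expression or recovery increases there, test doses between 1 nM and 1 µM. Measure transcripts before blaming weak induction, because too much ROP also depolarizes cells.

3. Should transcript levels define the thresholds?

No. Order the traits by the dose at which each first appears. Visibly different plants may all read near the RT-qPCR detection limit. For context, divide transgene abundance by the wild-type sum for all four ROPs, remembering that this fraction may plateau below one.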